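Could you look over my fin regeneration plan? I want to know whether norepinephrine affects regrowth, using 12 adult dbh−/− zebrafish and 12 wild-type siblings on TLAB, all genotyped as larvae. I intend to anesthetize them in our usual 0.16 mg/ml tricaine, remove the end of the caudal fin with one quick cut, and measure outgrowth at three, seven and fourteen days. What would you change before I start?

Use 0.08 mg/ml tricaine for the mutants. Adult homozygotes often die after fin clipping at 0.16 mg/ml and survive the half dose, so your plan could cost you much of the mutant group before any regrowth. The support for this is only anecdotal and comes from a single allele on TLAB.

Try the same bath for the siblings so that treatment matches, bearing in mind that it may not be deep enough for them. Test every fish for unresponsiveness before amputating, work gently and return it promptly to clean water. Keep a record of depth, exposure time, recovery and deaths, ideally under coded identities, and compare the genotypes afterward.

Your measurements need thought too. Surviving a brief clip doesn't establish that long or repeated anesthesia is safe, so agree on the imaging arrangements with your veterinarian beforehand.

Carry on at 0.08 mg/ml if the fish don't respond to the cut and the mutants recover and survive. Should anesthesia prove too light or deaths fall mainly among mutants, halt the amputations for a veterinary review of anesthetic and handling.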